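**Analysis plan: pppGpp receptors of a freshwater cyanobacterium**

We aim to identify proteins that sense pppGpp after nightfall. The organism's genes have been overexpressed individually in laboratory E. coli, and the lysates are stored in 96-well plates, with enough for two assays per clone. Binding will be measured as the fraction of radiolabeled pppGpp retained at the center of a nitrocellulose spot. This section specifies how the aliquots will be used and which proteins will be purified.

Every clone will be assayed once without competitor and once with 100 µM unlabeled GTP. GTP-binding proteins also capture pppGpp and may obscure selective receptors, which competition restricted to initial hits would never revisit.

Within each plate and condition, excluding controls, we will compute Z = (fraction bound − mean)/standard deviation. Clones exceeding 2.5 in either condition will advance, because GTP also suppresses real targets that bind both nucleotides.

Evidence for the added yield is limited, so we will check GTP-only hits against their raw fractions and confirm them with purified-protein binding curves.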